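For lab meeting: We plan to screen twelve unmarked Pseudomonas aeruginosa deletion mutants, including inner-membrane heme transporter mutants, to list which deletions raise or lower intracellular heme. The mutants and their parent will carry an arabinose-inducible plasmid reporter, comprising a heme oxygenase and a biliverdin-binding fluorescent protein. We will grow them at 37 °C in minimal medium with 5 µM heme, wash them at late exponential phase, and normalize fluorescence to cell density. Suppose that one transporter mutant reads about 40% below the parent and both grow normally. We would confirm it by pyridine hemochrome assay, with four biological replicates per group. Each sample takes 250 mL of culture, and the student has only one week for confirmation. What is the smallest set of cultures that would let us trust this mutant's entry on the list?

Our first instinct would be to regrow the two screened strains, four cultures each, and see whether the chemistry agrees with the fluorescence. We should check what that agreement would prove.

The mutant could read low because of weaker induction, fewer plasmid copies or poorer conversion of heme to biliverdin. The hemochrome assay measures heme directly, so it bypasses all three. Normal growth also makes a gross difference in physiology unlikely.

But our reporter contains a heme oxygenase, so it destroys what it measures. The parent might replace that loss through uptake while a transporter mutant cannot keep up. The mutant would then really contain less heme, and both assays would agree, even though the deletion might change nothing without the reporter. Having the same plasmid in both strains doesn't exclude this, and neither does normal growth, since heme could fall without becoming limiting.

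Our list is about what the deletions do, so we need to measure cells without that drain. Leaving out arabinose risks leaky expression, whereas the plasmid-free strains already exist. Running both versions would tell us whether the reporter caused a discrepancy, but would double the work without being needed for the entry. Complementation would strengthen the assignment to the gene, though an unmarked deletion makes polarity less likely, and that can wait.

We also have to allow that hemochrome measures total cell-associated heme, including cytochromes and anything held in the periplasm. That could hide a cytoplasmic decrease, so we shouldn't demand the same 40% drop or treat a null result as disproof.

Let's grow the plasmid-free parent and plasmid-free mutant, with four independent cultures each, in the same medium with 5 µM heme and to the same phase. That is 2 × 4 = 8 cultures, or 8 × 250 mL = 2 L, which should fit the week. We should wash them identically to limit differences in surface-bound heme. If the mutant is clearly lower, we list it as lowering cellular heme, and otherwise we mark it as reporter-only and unconfirmed. We can be fairly confident in this design, while only tentatively expecting a drop, probably smaller than the screen's.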